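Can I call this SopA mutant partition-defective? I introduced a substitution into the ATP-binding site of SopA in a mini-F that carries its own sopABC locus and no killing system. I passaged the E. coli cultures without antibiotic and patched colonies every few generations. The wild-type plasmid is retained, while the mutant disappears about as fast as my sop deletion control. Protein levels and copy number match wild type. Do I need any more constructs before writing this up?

Best answer: No, your conclusion stands. Extra constructs matter when a weakened allele looks nearly stable, because expressing partition genes beside their centromere can conceal a substantial defect. You would then supply the operon from a separate low-copy vector to a centromere-only plasmid. Your mutant already matches the deletion control, which is the ceiling, so nothing is being concealed. Calculate loss per generation as L = 1 − (Fₙ/F₀)^(1/n), using the plasmid-bearing fractions at the start and after n generations. Use your early samples, and report the rate beside both controls.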